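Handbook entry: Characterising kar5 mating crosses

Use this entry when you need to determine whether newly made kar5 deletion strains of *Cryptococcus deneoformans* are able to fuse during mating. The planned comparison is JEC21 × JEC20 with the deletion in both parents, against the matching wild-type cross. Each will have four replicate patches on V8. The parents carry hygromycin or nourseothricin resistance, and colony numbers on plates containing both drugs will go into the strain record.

Always score fluorescent mixing before entering a fusion defect. This cross yields about a third of the wild-type colonies even though its tube-joined cells fuse about normally.

1. Tag one parent per cross with Nop1-GFP, so that fusion becomes visible. Confirm that each parent resists only one drug, including the tag's marker, or an unmated parent could grow under selection.
2. Start mutant and wild-type patches together, so that they share the same conditions.
3. At 24 hours, split each patch. This lets microscopy and plating describe the same material.
4. In one half, examine about 100 tube-joined pairs per cross and calculate the fraction with signal in both cells. This is the deciding measurement, since it requires no later growth.
5. In that half, also count joined and fused pairs per total cells. Scoring only joined pairs would miss a shortage of pairs.
6. Plate the other half on double-drug and nonselective media. Divide double-resistant colonies per total colony-forming units by fused pairs per total cells, to compare colonies per fused pair between crosses.
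7. If the mutant value is lower, record reduced recovery after fusion. This does not show that nuclear fusion is responsible. If pairs are scarce, test complemented strains, since strain differences could be the cause. If neither measure falls, repeat at the usual plating time.

Is this sure to work? For telling whether joined cells fuse, the mixing score is an established test, and it separates KAR5 loss from a membrane fusion defect such as PRM1 loss. For finding the missing colonies, there is no guarantee. Their fate is unsettled, and steps 5 to 7 are only a sensible first attempt. Do not convert the gap between mixing and colony counts into a survival rate.

Enter "joined cells fail to fuse" only when step 4 falls below wild type. Otherwise, enter a low count as reduced colony yield.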